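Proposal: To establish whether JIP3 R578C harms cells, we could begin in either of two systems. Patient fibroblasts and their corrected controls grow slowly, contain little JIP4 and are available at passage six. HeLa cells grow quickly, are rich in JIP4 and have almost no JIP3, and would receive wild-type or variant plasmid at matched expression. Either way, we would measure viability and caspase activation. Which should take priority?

Review: The options differ in how much of a functionally similar protein the cells already make. A host can look like a blank background while a paralog fills the vacancy. Supplying the normal protein may then create a harmful surplus, leaving no healthy reference against which to judge a mutant.

HeLa has this difficulty. Wild-type JIP3 triggers apoptosis there, as R578C does, probably because its activity adds to that of JIP4. The quicker route would therefore understate the difference and could end the project with a false negative. I favour the fibroblasts, where JIP4 is low, expression is endogenous and variant toxicity appears without further manipulation. Compare them with the corrected cells, and test for rescue by antisense reduction of JIP3.

If you also want the speed of HeLa, the design must allow for JIP4 making wild type toxic and obscuring the variant's gain of function. Treat cells with 7.5 nM control or JIP4 siRNA, and a day later give each group empty vector, wild type or R578C at 1 µg/mL. Evidence for this approach is narrow, so confirm depletion and repeat with a second siRNA. Judge each construct against vector in its own siRNA group, looking for toxicity that survives knockdown only with the variant.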